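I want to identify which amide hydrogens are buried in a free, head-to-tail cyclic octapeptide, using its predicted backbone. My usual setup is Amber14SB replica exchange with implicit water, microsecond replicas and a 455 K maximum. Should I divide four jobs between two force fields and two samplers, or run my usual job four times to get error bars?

Those error bars would describe a single recipe, and would omit any error that the recipe itself imposes. Molars can exceed a predicted size by length and fall short by area, and remeasuring length never reveals the conflict.

Your fixed ingredient is the barrier to flipping adjacent ψ angles together. Even at 455 K it can hold all four runs in one wrong fold. You would confidently label the wrong amides as buried, then suspect the water model when experiment disagreed.

Divide the jobs. Use Amber96 and Amber14SB, each with replica exchange and simulated tempering. Cluster equal numbers of 300 K frames together, since false folds usually vary between protocols while the native one returns. Read burial from the largest cluster, without treating pooled fractions as equilibrium probabilities.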